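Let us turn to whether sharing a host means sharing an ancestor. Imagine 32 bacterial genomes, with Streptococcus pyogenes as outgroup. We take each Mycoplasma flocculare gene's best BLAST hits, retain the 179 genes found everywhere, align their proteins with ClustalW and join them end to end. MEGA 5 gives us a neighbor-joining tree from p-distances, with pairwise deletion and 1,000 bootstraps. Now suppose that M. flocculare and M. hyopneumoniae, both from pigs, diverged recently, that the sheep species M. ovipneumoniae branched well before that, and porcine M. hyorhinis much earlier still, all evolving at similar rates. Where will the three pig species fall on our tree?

Your tree responds to the fraction of amino acids differing across conserved proteins. A shared host could pull species together only through extensive convergence or gene transfer, and this would have to outweigh the inherited signal across 179 mostly housekeeping genes. A few transferred genes or mistaken best hits would not do that.

The method itself deserves a thought. P-distances undercount repeated substitutions, and pairwise deletion compares slightly different sites for different pairs. These can distort deep, short branches, especially with unequal rates or composition. Here the rates are similar, the splits are well separated and the alignment probably contains tens of thousands of positions. Saturation should shorten the older branches without changing their order, and gaps should have little influence. If host determined ancestry, the pig species would form an exclusive group, so your tree can distinguish the alternatives.

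You should see M. flocculare and M. hyopneumoniae as sisters on short branches, with the sheep species M. ovipneumoniae joining them next and M. hyorhinis outside all three, probably with bootstrap support near 100%. The pig species will therefore not form a clade of their own, showing that sharing a host need not mean being closest relatives.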